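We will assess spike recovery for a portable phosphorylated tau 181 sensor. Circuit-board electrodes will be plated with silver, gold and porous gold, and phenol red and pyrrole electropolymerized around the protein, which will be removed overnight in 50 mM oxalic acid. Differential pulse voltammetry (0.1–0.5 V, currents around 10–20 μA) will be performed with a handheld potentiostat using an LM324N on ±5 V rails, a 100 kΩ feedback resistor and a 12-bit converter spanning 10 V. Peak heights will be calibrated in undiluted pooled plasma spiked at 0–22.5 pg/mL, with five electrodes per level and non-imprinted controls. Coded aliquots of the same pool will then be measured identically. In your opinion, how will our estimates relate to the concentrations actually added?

The first question is whether the electronics can reproduce the peaks. Currents of 10–20 μA through 100 kΩ give 1–2 V, within the LM324N's positive output limit of roughly 3.5 V on these rails. Clipping would require about 35 μA. One converter step is 2.4 mV, or 24 nA, so a peak spans roughly 400–800 steps. Amplifier offsets of a few millivolts and bias currents of tens of nanoamperes are small, and they affect standards and unknowns alike. The instrument is therefore unlikely to bias recovery appreciably.

Plasma raises a second concern, because it fouls electrodes and already contains some phosphorylated tau 181, potentially a meaningful fraction of this range. However, the standards and coded aliquots share one pool and one procedure. Native protein and average fouling are absorbed into the calibration, which consequently returns the amount added. Differences between electrodes will contribute scatter, mattering most where the spike-induced change is smallest, while the non-imprinted controls will indicate how much of the response depends on imprinting.

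Provided the calibration has a usable slope, the estimates should track the added concentrations closely, with recoveries scattered around 100% and the largest relative errors at the lowest spikes. No systematic overestimate or underestimate is expected. This would establish recovery within that pool, while accuracy for native concentrations in different patients' plasma would need separate validation.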